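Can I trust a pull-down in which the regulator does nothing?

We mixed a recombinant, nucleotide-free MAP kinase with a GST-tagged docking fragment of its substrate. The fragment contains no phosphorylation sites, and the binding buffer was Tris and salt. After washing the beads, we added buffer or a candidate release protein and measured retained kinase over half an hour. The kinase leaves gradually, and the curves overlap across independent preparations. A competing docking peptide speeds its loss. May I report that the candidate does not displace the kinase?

Best answer: Yes, for this docking interaction and the concentrations you tested.

A negative release assay can mislead when a kinase has been caught partway through phosphorylating its substrate. Such a kinase may hold ADP, which washing can remove. Added ATP then enters without waiting for exchange, and a regulator of that exchange seems unnecessary. Those complexes need ADP and magnesium restored before testing.

You assembled yours without nucleotide, on a fragment that cannot be phosphorylated. It never underwent catalysis, so there was no product ADP for the washes to remove. Preloading would restore nothing.

Go ahead with the ordinary analysis. Divide the kinase signal by the GST fragment signal in each lane, normalize to time zero, and fit a decay for each preparation. Report the ratio of rates with and without the candidate, along with its confidence interval. Your peptide control shows that the assay can detect faster loss. Check that the candidate is folded, and limit the claim to the fragment, since the full-length substrate may make additional contacts.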